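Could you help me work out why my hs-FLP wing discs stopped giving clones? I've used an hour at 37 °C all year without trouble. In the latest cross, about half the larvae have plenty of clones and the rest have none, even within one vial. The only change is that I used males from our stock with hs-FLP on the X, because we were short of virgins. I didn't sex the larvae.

The larvae without clones are almost certainly the males. A father passes his X only to his daughters, so with hs-FLP coming from him, every female gets it and no male does. That gives exactly the half-and-half, all-or-none split you see within one vial. Previously, the mothers supplied hs-FLP to both sexes. Your heat shock is evidently still working, so keep the hour at 37 °C.

To confirm it, sex about ten larvae of each kind from this cross and dissect them separately. Put third instars in a drop of cold PBS and look from the side against a dark background. Males have a pair of large, clear, oval testes set in the white fat body about two thirds of the way back, whereas the ovaries are much smaller and hard to see. Clones should turn up only in females.

You can keep using these vials by picking females, and the discs with clones that you already have are valid. Leave the males out of any clone frequency calculation, and compare disc or clone sizes against female controls, since the sexes differ in size. If your scheme depends on another X-linked element, check that the daughters have the intended genotype for that too.

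For the next cross, go back to virgins homozygous for hs-FLP if you want clones in both sexes. While virgins are scarce, keep the present direction and set up twice as many vials, or use an autosomal hs-FLP if you specifically need male larvae, checking its clone frequency because insertions differ. To collect more virgins, clear bottles in the evening and hold them at 18 °C, which gives you about 16 hours before newly eclosed females mate.

If a sizeable share of females also lacks clones, look for a balancer segregating against the FRT or marker chromosome, and select against it with Tubby or a fluorescent marker.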